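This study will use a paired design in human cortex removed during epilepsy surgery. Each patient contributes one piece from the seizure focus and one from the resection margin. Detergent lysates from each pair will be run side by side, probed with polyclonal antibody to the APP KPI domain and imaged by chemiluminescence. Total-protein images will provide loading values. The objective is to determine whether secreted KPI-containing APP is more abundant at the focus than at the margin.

Parallel lanes will receive cleavage-specific sAPPα and sAPPβ antibodies. Only the upper KPI band aligning with their upper signals will enter the normalised focus-to-margin ratio. Any additional band near 100 kDa that both antibodies miss will be tabulated separately, because it may represent immature APP or APLP2, and pairing cannot cancel its regional variation. As supporting evidence is slight, its presence will be checked in both regions. The endpoint will be termed pooled APP-KPI, since full-length APP may co-migrate. Conclusions about secretion will require corresponding changes in the upper cleavage-specific bands.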